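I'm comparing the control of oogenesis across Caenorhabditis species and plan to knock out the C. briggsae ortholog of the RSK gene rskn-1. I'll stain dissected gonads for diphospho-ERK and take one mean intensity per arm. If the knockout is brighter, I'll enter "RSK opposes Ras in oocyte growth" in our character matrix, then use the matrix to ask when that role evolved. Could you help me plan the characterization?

That scoring rule would put C. elegans itself in the wrong category. There, rskn-1(ok159) adds dpMPK-1 in the loop while leaving oocytes normal. It also suppresses the small oocytes of activated Ras at 25 °C and enlarges those of weak mpk-1 at 20 °C, both opposite to what brightness predicts. C. briggsae may or may not behave alike, so define the character by genetic interaction.

1. Prelabel knockout and wild-type gonads with different marker antibodies. Pool them for the dpMPK-1 incubation, starting from the C. elegans conditions of 1:400 overnight at 4 °C. Image on one slide, setting exposure on wild type.
2. Replace the arm average with separate values for early pachytene, midpachytene, loop and proximal oocytes. Measure oocyte size too. A local increase with normal oocytes should make you wary, but size alone won't settle matters, as ooc-5 mutants have small oocytes with ordinary staining.
3. Obtain or engineer C. briggsae counterparts of let-60(ga89ts) and mpk-1(ga111ts). Confirm that they act as activated Ras and weak ERK, and check their temperature responses, which might differ in this species.
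4. Cross the knockout into each. Measure oocytes in doubles beside singles at 20 °C and 24 hours after moving mid-L4s to 25 °C, adjusting if your validation calls for it. This is the step to invest in. Keep both conditions, since each C. elegans interaction appears at only one.
5. If you also want to say that ERK activity changes, assay a substrate. HTP-1 S325 is a candidate once you have checked that the site is conserved and detectable.

Enhancement of activated Ras with rescue of weak ERK would support your proposed entry. The reverse would match C. elegans, however bright the gonads are. Give staining distribution its own column in the matrix, and fill in the oocyte growth column from the crosses.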